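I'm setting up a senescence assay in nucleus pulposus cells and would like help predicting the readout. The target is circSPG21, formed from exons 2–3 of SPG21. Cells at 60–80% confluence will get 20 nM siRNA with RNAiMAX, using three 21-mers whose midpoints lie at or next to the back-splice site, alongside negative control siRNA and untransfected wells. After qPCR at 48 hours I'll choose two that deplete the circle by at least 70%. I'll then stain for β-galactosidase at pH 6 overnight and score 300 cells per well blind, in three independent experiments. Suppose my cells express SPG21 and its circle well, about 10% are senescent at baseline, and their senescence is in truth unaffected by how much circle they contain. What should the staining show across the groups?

An siRNA directs Argonaute to cut a target that pairs extensively with the guide, including across its centre. The junction joining the end of exon 3 to the start of exon 2 exists only in the circle. Linear SPG21 mRNA contains both exons, but each matches only about half of a junction-centred 21-mer, which is too little for efficient cleavage. Your chosen siRNAs should therefore deplete the circle while leaving the mRNA essentially intact.

The pH 6 stain detects the increased lysosomal β-galactosidase of senescent cells. Since circle abundance has no bearing on senescence in your cells, and 20 nM siRNA with RNAiMAX is usually well tolerated, you should see about 10% blue cells in both knockdown groups, the negative control and the untransfected wells.

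That means roughly 30 positives per 300 cells. Sampling alone will scatter individual wells between about 7% and 13%, with some additional variation between experiments, but there should be no consistent difference between groups despite knockdown of 70% or more.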